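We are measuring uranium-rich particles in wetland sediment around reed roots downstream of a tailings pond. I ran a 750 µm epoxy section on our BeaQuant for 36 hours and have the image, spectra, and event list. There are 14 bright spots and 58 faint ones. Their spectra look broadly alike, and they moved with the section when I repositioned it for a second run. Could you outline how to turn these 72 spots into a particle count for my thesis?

Some of those 72 may be air pockets, which produce weak nonradioactive spots at this thickness, travel with the section, and can resemble grains spectrally. A brightness cutoff would also discard real particles, so use your timestamps.

Divide the entire first run into 25 equal periods and plot each spot's fractional counts, including the bright 14. Uranium gives a flat line. Pockets generally ramp up for around 4–10 hours before stabilizing, and dust or electronic discharges tail off.

To distinguish change from noise, compute χ² = Σ(n − m)²/m from the raw counts n and their mean m. Widen the periods until m exceeds five, and use one degree of freedom fewer than the number of periods. Leave flat but sparse traces unresolved.

Inspect rising spots for bubbles by electron microscopy, and map steady ones for uranium, though a missing match does not disqualify them. If needed, repolish below 100 µm, dust off, and reacquire, which sacrifices some grains.

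Present steady, probably artificial, and unresolved spots separately, stating the thickness and that uranium alphas sample only the top 20 µm or so.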